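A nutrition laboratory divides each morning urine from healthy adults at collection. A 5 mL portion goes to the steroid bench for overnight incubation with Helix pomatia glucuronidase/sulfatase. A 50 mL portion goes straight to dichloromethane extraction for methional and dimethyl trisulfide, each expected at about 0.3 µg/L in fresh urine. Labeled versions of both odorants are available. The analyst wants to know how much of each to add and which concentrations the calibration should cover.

The required spike follows from how much analyte is present at extraction. Let c be its fresh concentration, V the urine volume and F the factor by which any preceding treatment raises it. The analyte mass is then cVF. If a mass S of labeled standard is added and equilibrated, both forms suffer nearly the same losses, so their mass ratio remains R = cVF/S. Aiming for R = 1 gives S = cVF.

F matters when the extracted urine has been treated with snail glucuronidase/sulfatase. These two odorants can then rise roughly ten- to fifteenfold despite lacking obvious conjugation sites. Here, however, the enzyme goes only into the steroid portion. The odorant portion is extracted fresh, so F = 1 and the ordinary calculation applies.

1. Calculate the spike. Since 0.3 µg/L equals 0.3 ng/mL, S = 0.3 ng/mL × 50 mL = 15 ng of each standard.

2. Prepare calibrants at analyte-to-standard mass ratios from 1:5 to 5:1. With 15 ng of standard, these cover 3 to 75 ng of analyte, equivalent to 0.06 to 1.5 µg/L in urine. Fit peak-area ratio against mass ratio.

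3. Mix the standards into the urine, stir with dichloromethane for 30 minutes, and isolate the volatiles by solvent-assisted flavor evaporation.

4. Concentrate the extract, measure it by GC-MS and check both analyte and standard peaks for coelution.

5. Read R from the calibration and calculate c = RS/V. Divide by creatinine concentration if values corrected for urine dilution are wanted.

6. Try several individual urines before the full batch. People differ considerably, so repeat any out-of-range specimen with a spike closer to its analyte content.

The analyst should go ahead with 15 ng. Enlarging it tenfold would put a typical sample at 1:10, below the calibrated range.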